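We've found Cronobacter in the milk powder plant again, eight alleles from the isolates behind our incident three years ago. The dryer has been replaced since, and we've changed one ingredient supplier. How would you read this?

My best bet is that the same strain has persisted in the plant. Eight alleles over three years fits a resident population, and Cronobacter survives very well in dry conditions. I'd consider three explanations, in this order:

1. It survived outside the dryer. Swab retained equipment, including fluid beds, sifters, conveying lines and fillers, plus air handling, floor cracks and roof leaks. The replacement work may have disturbed a niche. Positive sites need repair and moisture control as well as cleaning.
2. It keeps arriving in an ingredient. Unchanged suppliers are the likelier candidates, especially for anything added after heating. Test retained and unopened lots, and request supplier isolates.
3. It is a separate introduction of a common lineage, such as ST1 or ST4. SNP analysis alongside unrelated genomes of that type should show whether your old and new isolates form their own group.

The quickest way to separate these is intensive swabbing by zone before any deep clean, with ingredient testing in parallel. Sequence several colonies per positive. Related variants at fixed sites favour persistence, while a match in unopened material points to supply. If both are negative, sample vacuum dust and sifter tailings during production.

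Meanwhile, hold potentially affected product and assess notification duties, particularly if it goes into infant formula. Keep wet cleaning tightly controlled, since water encourages growth and spread.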